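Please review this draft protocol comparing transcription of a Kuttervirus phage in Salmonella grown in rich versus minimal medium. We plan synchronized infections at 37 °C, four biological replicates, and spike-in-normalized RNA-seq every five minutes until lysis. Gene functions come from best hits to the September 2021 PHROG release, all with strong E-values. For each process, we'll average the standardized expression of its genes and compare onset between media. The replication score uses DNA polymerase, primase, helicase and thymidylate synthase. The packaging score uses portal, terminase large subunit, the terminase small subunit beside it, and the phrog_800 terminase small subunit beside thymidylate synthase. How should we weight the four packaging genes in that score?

Before choosing weights, I need all four genes to be reporting packaging. Standardizing expression stops an abundant transcript from dominating, and spike-ins address global shifts in RNA content between media. Five-minute sampling limits resolution, but does so equally in both conditions. None of that calls for unequal weights.

Portal and large terminase are well-conserved proteins, and a small subunit immediately beside the large one is just where I would expect it. The second small subunit is the oddity. A tailed phage normally has one, and this extra candidate sits beside thymidylate synthase, in what looks like a nucleotide metabolism region. Kutterviruses make modified thymidine in their DNA, so that neighbor could plausibly serve DNA precursor synthesis or modification, although I cannot identify it from position alone.

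Does the strong E-value rescue the assignment? It establishes that the protein belongs to phrog_800, but says nothing about whether that family was labeled correctly in September 2021. A mistaken family label would pass to every member with excellent statistics. A real duplicate or relocated subunit is possible, but the convincing copy already fills the role, so misannotation is the more likely reading.

The error would matter for onset in particular. If this gene is expressed with its nucleotide metabolism neighbors, it will rise before the late packaging genes. After standardization it would supply a quarter of the score, creating an early shoulder that could cross the onset threshold. If medium affects early and late transcription differently, that would distort the comparison itself, and replication would not average it away. Downweighting would retain some of that bias, while weighting by observed timing would be circular. Excluding it costs little even if the label proves right, because three sound markers remain.

I would give portal, large terminase and its adjacent small subunit one third each, and give phrog_800 zero. I would plot it separately as a gene of uncertain function and keep it out of the replication score too.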